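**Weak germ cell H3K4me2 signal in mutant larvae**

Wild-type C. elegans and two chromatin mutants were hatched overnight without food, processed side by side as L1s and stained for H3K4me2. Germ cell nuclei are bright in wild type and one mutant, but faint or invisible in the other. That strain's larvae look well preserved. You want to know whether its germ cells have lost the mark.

Reporting loss now could assign a chromatin defect to animals the antibody never entered.

**Likely cause:** The strains shared one pronase time. Requirements range from about 7 to 30 minutes, even among strains with apparently ordinary cuticles.

**Check:** Examine neighboring somatic nuclei. If these are also dark, suspect permeabilization.

**Remedy:** Prepare fresh larvae and end each digestion individually.

1. Match packed pellets, using about 5 µL and never over 40 µL.
2. Give exactly 2 minutes of SDS-DTT, dilute, spin and wash five times in egg buffer.
3. Add 100 µL pronase E at 15 mg/mL, shearing through a 25-gauge needle a few times per minute.
4. Sample all tubes every few minutes under a dissecting scope. This is the decisive step. Once fragments and loose cells become more numerous in a tube, immediately add 900 µL L-15 containing fetal bovine serum. Waiting longer risks separating cells from their neighbors.

**If it persists:** An occasional strain is still intact after 30 minutes. Record a failed preparation and try an independently constructed strain of that genotype.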